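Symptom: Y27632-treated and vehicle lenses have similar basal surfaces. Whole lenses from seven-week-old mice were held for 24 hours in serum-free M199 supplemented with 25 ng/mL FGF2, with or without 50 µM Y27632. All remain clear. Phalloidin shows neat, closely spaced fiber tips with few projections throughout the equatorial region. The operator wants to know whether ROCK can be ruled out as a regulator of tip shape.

Likely cause: Excess FGF2 may be masking the response. At 5–25 ng/mL, although well below explant differentiation doses, it squeezes tips together and suppresses protrusions. Tidy controls can therefore be abnormal.

Remedy: Rerun both conditions with 1 ng/mL FGF2. Do not double the Y27632, because 100 µM itself makes fibers look abnormal.

Verification: These doses have limited support, so check your batch against an uncultured lens. Vehicle samples should retain both the smooth hexagonal bases nearest the fulcrum and the lamellipodia behind them before you interpret the drug.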